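**Counting and profiling transferred CD4 T cells in tumours**

When preactivated, tumour-specific TCR-transgenic CD4 T cells are transferred into mice with melanoma lung metastases, a large fraction of donor cells lack CD4 a week later, more in lung than in draining nodes.

These cells behave differently from CD4-positive donors. After peptide restimulation, fewer co-produce IFN-γ with TNF-α or IL-2 at one week, and more express granzymes A and B at about two weeks. They also kill peptide-loaded B cells better ex vivo.

The usual CD4 gate therefore undercounts donors, overstates the polyfunctional percentage and understates cytotoxic potential.

**Why it happens**

The origin of these cells is unsettled. Donors may lose CD4, or CD4-negative T cells already in the input may outgrow the rest. Intracellular staining reveals no hidden CD4. Strong anti-CD3 stimulation yields a CD4-negative minority in culture, whereas weaker stimulation yields almost none, so antigen load is a possible contributor in mice. A CD4 gate misses the cells whatever their origin.

**What to do**

1. Record purity and CD4 expression before transfer. Avoid CD4 enrichment at harvest.
2. Define live donors by congenic marker, with no upstream CD4 gate. Set the boundary using mice given no donor cells.
3. Only then split by CD4, measuring the proportions in unstimulated samples for each tissue and time point. Digestion enzymes sometimes strip CD4, so compare its staining on digested and undigested splenocytes.
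4. Confirm that CD4-negative donors express TCRβ, lack CD8, B-cell, NK, myeloid and erythroid markers, and respond to cognate peptide. Stain after permeabilisation to look for CD4 held inside the cells. These checks do not distinguish conversion from outgrowth.

A workable killing comparison is to sort both subsets and culture each with a 1:1 mix of differently labelled MHC-II-positive targets carrying cognate or irrelevant peptide, at ten effectors per target for 16 hours. Compare the surviving target ratio with wells lacking effectors.

**Limits**

The pattern is established for one specificity, SMARTA, in cyclophosphamide-treated hosts. Whether it extends to other specificities, other tumour sites or human cells is open, so check there too. It isn't established that the subset kills tumour cells or is needed for tumour control.

**The decision**

Regate a sample on all live donors and plot CD4. If the negative fraction is negligible, CD4 gating changes little for that tissue and time. Otherwise, report counts and function for all donors and both subsets. If you cannot regate, label the results as describing CD4-positive donors only.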